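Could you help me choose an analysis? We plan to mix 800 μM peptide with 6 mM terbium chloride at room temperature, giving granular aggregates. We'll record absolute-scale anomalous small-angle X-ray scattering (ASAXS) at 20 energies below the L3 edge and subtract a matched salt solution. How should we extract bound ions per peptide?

Your signal responds to all the terbium in a granule, while you want only part of it. Whenever a particle can enclose extra material that gives the same signal, crediting everything to attachment inflates the answer. Cellulose chemists meet this when loose polymer particles get trapped in their precipitate and infrared spectra count them as grafted.

Your granules probably accumulate terbium chloride, which a blank without granules cannot reproduce. A homogeneous peptide–metal sphere assigns those ions to the peptide and can overstate binding roughly tenfold.

Instead, give the sphere three intermixed components: a peptide–terbium complex, peptide-free TbCl₃ and water. Let each solute have its own density and volume fraction, and fit the nonresonant, cross and resonant terms together. Report the ratio in the complex alone. Because scattering cannot divide the metal uniquely, map chi-squared against that ratio within plausible bounds. Then measure washed pellets for metal by ICP-OES and peptide by ultraviolet absorbance, and prefer that result if the minimum is shallow.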